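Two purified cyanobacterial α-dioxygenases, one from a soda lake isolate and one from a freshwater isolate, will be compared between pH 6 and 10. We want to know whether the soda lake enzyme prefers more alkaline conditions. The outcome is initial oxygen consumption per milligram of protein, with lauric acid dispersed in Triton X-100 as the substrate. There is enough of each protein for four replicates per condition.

Both profiles will be built from individual 0.1 M buffers adjusted at assay temperature: acetate for pH 6, Tris–HCl for pH 7–9 and glycine–NaOH for pH 9–10. One wide-range mixture would look fairer, but phosphate and certain sulfonate buffers, notably PIPES, can strongly inhibit this family. The loss may differ between proteins and between pH values, creating an apparent difference in optimum that survives normalization.

Before comparing enzymes, we will compare Tris with glycine at pH 9 for each enzyme. Buffer tolerance is known for only a few family members, so neither protein can stand in for the other. An additional buffer will qualify only if rising amounts, added to the pH 7 Tris assay at matched pH and ionic strength, cause no fall beyond replicate variation.

We will check pH at the start and end of runs, particularly at the weakly buffered pH 6 and 7 points. Curves will be drawn buffer by buffer, leaving any step visible. An alkaline preference will not be claimed from a step between buffers, and any sharp peak must recur in a second buffer.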